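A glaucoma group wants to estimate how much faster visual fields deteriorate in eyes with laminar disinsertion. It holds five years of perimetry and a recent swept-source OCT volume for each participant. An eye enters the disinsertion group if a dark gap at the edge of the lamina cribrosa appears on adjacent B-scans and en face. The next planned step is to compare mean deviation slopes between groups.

The slope comparison inherits any errors in the group labels, so begin with how a pixel becomes dark.

Returning light has two orthogonal polarization components, E1 and E2. Conventional detection, including on many swept-source devices, behaves like

|E1 + E2|² = |E1|² + |E2|² + 2|E1||E2|cos δ,

where δ is their phase difference. Birefringent sclera shifts δ. With similar amplitudes and δ near π, intact tissue turns dark. Neighboring slices share similar collagen, so the false gap satisfies both grading criteria. Summing the separate intensities, |E1|² + |E2|², eliminates δ.

It follows that flagged eyes need dense volumes with polarization-diversity detection and equal reference powers. Reconstruct both images, and recover the original gap in the first to confirm the location. If the second fills it in, remove that disinsertion label. If it remains without shadowing, keep the label. Verify en face, then fit the slopes.

If rescanning is impossible, describe these as suspected defects for which birefringence was not excluded, and refit with some reassigned. Most are probably real, but the evidence is too thin to supply a correction factor.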